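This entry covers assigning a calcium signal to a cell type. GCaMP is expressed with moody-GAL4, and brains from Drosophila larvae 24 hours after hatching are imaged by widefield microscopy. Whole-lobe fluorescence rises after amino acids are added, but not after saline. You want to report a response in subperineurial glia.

Check which cells contain the sensor. At this age, the driver can also label almost half of neuropil glia, so either population could produce the signal. That estimate has limited support, so verify it with a nuclear reporter and Repo staining in identically reared, age-matched lobes. Classify glia by position before viewing the reporter, then calculate each subtype's labeled fraction and its share of all labeled nuclei. Attribute the response to driver-expressing cells, listing each substantial population. To claim a subperineurial response, show that it survives excluding neuropil glia with GAL80.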